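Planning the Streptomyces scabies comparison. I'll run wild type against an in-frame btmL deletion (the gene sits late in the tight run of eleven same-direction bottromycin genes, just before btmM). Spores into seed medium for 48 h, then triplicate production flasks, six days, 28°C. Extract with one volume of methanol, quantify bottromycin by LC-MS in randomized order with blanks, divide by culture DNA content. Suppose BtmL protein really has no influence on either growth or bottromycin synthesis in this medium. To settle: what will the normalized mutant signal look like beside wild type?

An in-frame deletion removes coding sequence without adding a cassette, terminator or frameshift, so transcription and translation continue through to the rest of the run. Dividing the LC-MS signal by DNA content then gives bottromycin per unit of biomass, which suits a mycelial culture where optical density is unreliable.

Could the deletion itself lower production by disturbing btmM? It would have to remove something btmM needs, such as a ribosome-binding site overlapping the end of btmL, and the usual design, which retains the terminal codons, preserves that. An unrelated mutation would have to arise in the chosen clone and also affect this pathway. Nothing here points to either, and both would be worth pursuing by complementation only if a difference appeared.

With BtmL affecting neither growth nor synthesis, both strains should give similar peak areas and similar DNA contents. The normalized mutant signal should therefore match wild type, with a ratio near 1 within the scatter of the triplicate flasks, and the blanks should show no bottromycin peak.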